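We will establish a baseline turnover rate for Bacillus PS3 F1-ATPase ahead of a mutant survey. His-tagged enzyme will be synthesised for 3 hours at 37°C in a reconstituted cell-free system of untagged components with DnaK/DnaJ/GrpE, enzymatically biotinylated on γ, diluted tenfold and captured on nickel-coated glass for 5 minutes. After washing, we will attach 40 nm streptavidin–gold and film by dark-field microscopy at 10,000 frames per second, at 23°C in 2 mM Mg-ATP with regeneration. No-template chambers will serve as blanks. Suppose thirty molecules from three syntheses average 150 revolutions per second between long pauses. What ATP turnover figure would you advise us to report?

The conversion rests on F1 hydrolysing three ATP molecules per revolution, one for each 120° step, so 150 revolutions per second corresponds to 450 ATP per second. Your camera records about 67 frames per revolution, which is ample, and 2 mM Mg-ATP with regeneration is effectively saturating.

One concern is whether the probe slows the motor. Drag would have to occupy a substantial part of each 2.2 ms step to matter. A 40 nm gold particle should complete the movement in roughly a tenth of a millisecond or a few tenths, leaving most of the time to the catalytic dwells. Any correction is therefore small.

The long pauses matter more for how you label the number. PS3 F1 readily enters an Mg-ADP-inhibited state, and regeneration does not prevent this, because the inhibitory ADP can be retained from its own catalysis. Including pauses and inactive molecules could lower the average severalfold, as in a steady-state bulk assay. That does not invalidate the running rate, but a mutant could change pausing without changing speed.

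I would report about 450 ATP per second per F1 molecule during active rotation, at 23°C in 2 mM Mg-ATP. State that it is inferred from 150 revolutions per second assuming three ATP per turn, with long pauses excluded, and give the spread across your thirty molecules and three syntheses. Record the pause cutoff and the fraction of time spent rotating separately, and apply the same definitions to the mutants.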